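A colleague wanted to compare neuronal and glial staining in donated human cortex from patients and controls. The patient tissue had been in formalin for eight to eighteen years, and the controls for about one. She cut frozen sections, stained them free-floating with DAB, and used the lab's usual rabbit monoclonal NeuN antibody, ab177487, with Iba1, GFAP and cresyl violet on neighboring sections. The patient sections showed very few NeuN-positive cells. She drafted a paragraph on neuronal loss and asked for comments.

Repeat the NeuN stain with an antibody known to work in tissue this old. Try mouse monoclonal Abcam ab104224, which can label cortex after about twenty years in formalin. Her ab177487 works at one year but can be nearly blank from about five, so her patients' neurons may simply be undetected. Neither clonality nor popularity predicts this.

She should pilot her oldest and newest blocks together. Heat sections in 10 mM citrate with 0.05% Tween 20, pH 6.0, in a boiling bath for 20 minutes. After cooling, quenching, permeabilizing and blocking, apply ab104224 at 1:5,000 for 18 hours at room temperature, and switch to an anti-mouse secondary. Her cresyl violet slides can confirm that neurons are present.

The intensity comparisons also need controls fixed for as long as the patients, because NeuN, Iba1 and cresyl violet fade while GFAP can rise. With no overlap in duration, a covariate cannot reliably separate storage from disease. The evidence is limited and laboratories disagree, particularly about GFAP, so she should plot each stain against fixation years within her patient group.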